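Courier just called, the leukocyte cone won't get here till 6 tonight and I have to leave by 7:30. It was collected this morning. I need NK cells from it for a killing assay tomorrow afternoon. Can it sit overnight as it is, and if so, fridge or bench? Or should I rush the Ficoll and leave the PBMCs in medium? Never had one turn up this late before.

Yes, leave it sealed on the bench overnight, at about 18 to 22 °C, and process it first thing. Cones generally give usable NK cells at 24 hours, although yield and killing can drop a little. Avoid the fridge, which tends to worsen clumping and granulocyte carryover. Ninety minutes is too tight for Ficoll and washes, especially if the courier slips again.

Use this evening to bring the Ficoll and PBS to room temperature, label tubes and check your target cells. Tomorrow, flush the cone and dilute to about 70 mL with PBS containing 2 mM EDTA. Layer it over two 15 mL Ficoll cushions and spin at 400 g for 30 minutes with the brake off. Wash twice, including a 200 g spin for 10 minutes to remove platelets, then isolate NK cells by negative selection.

Allow about three hours, so an 8 am start leaves them a couple of hours to rest in complete medium at 37 °C. Check viability and purity, since older blood carries over more granulocytes, and include K562 targets as a positive control.

If your assay depends on overnight IL-2 or IL-15 priming, either ask a colleague to finish the Ficoll tonight and culture the PBMCs with cytokine at about 2 million per mL, or move the assay back a day.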